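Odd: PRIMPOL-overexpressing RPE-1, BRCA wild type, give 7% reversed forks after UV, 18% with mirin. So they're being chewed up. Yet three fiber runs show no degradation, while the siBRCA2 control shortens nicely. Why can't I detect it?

My bet is that there is little degradation to detect. Excess PRIMPOL favors repriming past UV lesions, so 7% probably means that few forks reverse in the first place, especially as intact BRCA should protect those that do. The rise with mirin doesn't prove they were being destroyed, and your siBRCA2 control shows the assay can see degradation.

I'd consider these explanations, in order:

- Mirin shifts the balance toward reversal. MRE11 also processes the gaps left by repriming, and inhibiting it suppresses detectable gaps and may redirect forks into reversal. That redirection is unproven, but could explain your entire rise. Mirin affects ATM signaling too. MRE11 knockdown or PFM39 can check that the rise is on target, but neither separates formation from degradation.
- Resection is too limited for fibers. Losing a few hundred bases could erase a short regressed arm, while a micron of spread fiber is roughly 2.6 kb. Rescore your EM images for single-stranded arms.
- The labeling scheme hides the loss. Forks that keep moving after UV leave the label behind, so any resection removes unlabeled DNA. This matters especially if your control was treated with HU. Match the EM dose and timing, and keep CldU present until harvest.

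First, score your existing images for internal gaps on daughter arms, excluding those at the junction. If mirin lowers the fraction of gapped forks, it is doing more than protecting regressed arms.

The quickest bench test is an S1 fiber assay. Label with IdU for 20 minutes, irradiate, and label with CldU for 40 to 60 minutes. Permeabilize, then treat with 20 U/mL S1 or buffer alone for 30 minutes at 37°C. Compare empty vector, wild-type PRIMPOL and a catalytically dead version, each with and without 50 µM mirin. The nuclei are fragile, so scrape gently and add 0.1% BSA to help them pellet.

S1 shortening that depends on active PRIMPOL confirms repriming. If mirin reduces it, that fits less repriming, less gap enlargement or better gap filling. To settle it, run EM on the same lines without mirin: if dead PRIMPOL leaves reversal normal and the overexpressors have fewer reversed forks, more gaps and intact arms, report suppressed reversal. If the arms are largely single-stranded, pursue limited resection with native BrdU staining after a short pulse.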